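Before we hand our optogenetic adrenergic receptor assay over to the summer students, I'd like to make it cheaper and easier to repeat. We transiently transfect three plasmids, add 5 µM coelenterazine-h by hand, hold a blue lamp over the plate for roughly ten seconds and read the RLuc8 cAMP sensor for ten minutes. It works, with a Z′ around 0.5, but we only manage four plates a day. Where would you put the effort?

Replace the handheld lamp first. A timed 470 nm LED array in a fixed plate holder costs little and removes the step students will vary most. Match your current dose and check that the corners get equal light. Before ordering, try your lamp on sensor-only wells with substrate, since light near 440 nm can dim RLuc8 for about two minutes and mimic a response. If they shift, try 490 nm, provided your receptor responds, or read after recovery.

Next, transfect one large batch and freeze assay-ready aliquots, checking that a thawed vial holds your Z′. Stable lines only pay off if the assay will run well beyond summer.

For throughput, use existing traces to choose a baseline and one read near the receptor-dependent peak. Four plates take only forty minutes to read, though, so batching the preparation should gain you more.

Finally, try 2.5 µM coelenterazine-h, freshly diluted and added by multichannel at a fixed interval before reading. Keep dark, forskolin and illuminated sensor-only controls on every plate, and work under red light.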